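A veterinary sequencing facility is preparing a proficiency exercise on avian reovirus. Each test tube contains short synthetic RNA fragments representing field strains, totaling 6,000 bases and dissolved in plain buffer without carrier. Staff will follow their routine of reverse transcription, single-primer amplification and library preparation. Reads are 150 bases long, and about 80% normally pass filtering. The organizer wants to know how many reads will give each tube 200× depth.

Each read samples the amplified input. Thus N reads of length L, with passing fraction q and target fraction f, cover G bases to a depth of NLqf/G. In resin-cleaned field cultures, carried-over chicken RNA can push f down to a few hundredths, making rRNA depletion essential. These tubes contain no cellular material, so f is close to one and there is nothing to deplete. Rearranging gives N = 200 × 6,000 / (150 × 0.8), or 10,000 reads per tube. Follow the routine unchanged, with the usual margin for uneven pooling.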